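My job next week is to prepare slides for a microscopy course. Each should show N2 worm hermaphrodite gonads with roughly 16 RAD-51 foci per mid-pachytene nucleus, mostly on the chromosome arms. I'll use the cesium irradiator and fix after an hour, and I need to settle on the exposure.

Most people would divide 16 by 2.3 breaks per Gy and give 7 Gy. That would leave my slides sparse, because these nuclei pick up only about 0.7 foci per Gy over 10 to 30 Gy. Since yields depend on the lab, I'll first count foci in a jointly stained set given 0, 10 and 30 Gy. A slope near 0.7 means trying (16 − 5) / 0.7, about 16 Gy. With a different slope, I'll follow my own curve, capping the dose at 30 Gy to keep the arm bias.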